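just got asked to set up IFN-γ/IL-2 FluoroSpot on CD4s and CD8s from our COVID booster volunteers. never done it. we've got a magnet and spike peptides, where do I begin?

Start with a precoated IFN-γ/IL-2 kit and a practice run on whole PBMCs, and check that you can access a reader with matching filters. Then I'd use depletion beads that fit your magnet, since depletion retains the antigen-presenting cells.

- Rest thawed PBMCs overnight, allowing about 10 million per donor.
- Compare whole, CD8-depleted (CD4 response) and CD4-depleted (CD8 response) cells, checking depletion by flow.
- Plate 250,000 per well in triplicate with spike at 1 to 2 µg/mL per peptide, plus matched DMSO and anti-CD3 controls.
- Add anti-CD28 as the kit directs, including in negative controls, because IL-2 capture can dampen activation.
- Incubate undisturbed for 18 to 24 hours, develop, and dry in the dark.

Depletion enriches the remaining subset, so use the flow percentages when comparing counts. If you need purified CD4 cells, add back autologous antigen-presenting cells. CD8 cells can make IFN-γ to peptide without them, even on Dynabeads, so if cells are short, one CD8 separation could supply both assays. That may not hold for IL-2 or a fluorescent readout, so first compare with CD4-depleted cells at a few peptide doses.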